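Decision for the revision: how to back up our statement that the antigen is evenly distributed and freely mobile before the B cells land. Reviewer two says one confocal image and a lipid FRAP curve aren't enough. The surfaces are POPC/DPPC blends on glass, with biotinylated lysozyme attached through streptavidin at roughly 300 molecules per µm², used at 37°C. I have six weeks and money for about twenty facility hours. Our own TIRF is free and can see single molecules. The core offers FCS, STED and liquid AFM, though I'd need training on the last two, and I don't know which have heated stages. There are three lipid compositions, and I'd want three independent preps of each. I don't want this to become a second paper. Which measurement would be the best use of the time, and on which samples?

Use your own TIRF to track single antigen molecules on the finished surface, at full density and 37°C. That measures the antigen itself and can reveal exclusion from small DPPC-rich gel domains, which confocal imaging and lipid FRAP can miss. Near a blend's melting range, attaching streptavidin may itself induce domains, so a bare-lipid phase diagram won't settle this.

Run all three compositions with three preps each, plus identically coated pure POPC as a fluid reference and antigen on glass as an immobile one. Premix about one labelled lysozyme per 3,000, giving 0.1 spots per µm². Record five fields per prep at 10 to 20 ms per frame, and report diffusion coefficients and immobile fractions by prep. Slower but fully mobile antigen may be skirting domains, though DPPC also makes the fluid more viscous. Match your cell assay's buffer and warming history, since gel domains can linger.

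For evenness, pool localisations within each field until you have several hundred per µm², then compare persistent holes or hot spots with POPC and simulated free tracks. Add fully labelled images to catch aggregates. Pilot the highest DPPC blend in week one, as it's likeliest to fail.

Ask the core about heating now, but hold those hours until after the pilot. If the maps are ambiguous, or that blend finishes melting within several degrees of 37°C, pay for staff-run AFM on it at 37°C, before and after coating, with coated POPC as a control for protein clusters. Heated FCS is the fallback if tracking proves difficult, and I'd skip STED. In the revision, state the mobile percentage and the length scale down to which the antigen is uniform.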